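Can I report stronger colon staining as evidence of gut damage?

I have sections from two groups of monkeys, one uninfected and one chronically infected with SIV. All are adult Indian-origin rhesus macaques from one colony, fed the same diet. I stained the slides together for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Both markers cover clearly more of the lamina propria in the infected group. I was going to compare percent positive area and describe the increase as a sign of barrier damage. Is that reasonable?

Yes, go ahead. That reading becomes unreliable when the groups belong to different species, because normal staining can differ between them. Healthy African green monkeys, for instance, can have as much colonic LPS and MPO as some chronically infected rhesus while their epithelium remains intact.

Your animals are all rhesus, so the uninfected group already supplies the right baseline. Healthy rhesus colon has virtually no MPO-positive cells, and within this species increases in MPO and LPS are useful signs of damage. The shared colony, diet and staining run also make the comparison a fair one.

For each marker, calculate 100 × positive area / tissue area in about 9–12 fields at 200×, ideally with the slides coded. Average the fields to get one value per monkey, since the animal is your independent unit. Plot those values, compare the groups with an ordinary two-sample test such as Mann–Whitney, and report the size of the difference. You can describe the increase as evidence of microbial translocation and inflammation consistent with barrier damage.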